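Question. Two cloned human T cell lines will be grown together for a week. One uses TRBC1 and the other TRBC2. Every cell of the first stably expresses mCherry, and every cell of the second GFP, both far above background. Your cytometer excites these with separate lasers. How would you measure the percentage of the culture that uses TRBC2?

Model answer. Spillover is of little concern, because the colours are well separated and read from different lasers. Counting fluorescent cells can still mislead when some positives are dim enough to pass for negatives. In blood, anti-TRBC2 antibodies such as SAM.2 can undercount in this way, although laboratories' findings conflict and users should check theirs by co-staining for TRBC1.

That error requires a faint signal, and this culture has none. Each line uses one known chain and carries its own bright marker, so identification doesn't depend on antibody binding, and there is no TRBC2 stain to validate.

Gate live single cells, plot GFP against mCherry, and report GFP-positive cells as a percentage of all live singlets.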